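Dear student,

A forensic analyst might assume that allowing one extra contributor to a DNA mixture is harmless. In the program MaSTR, however, it can make one score, the Simple likelihood ratio, favour including people who contributed nothing, probably because the spare component offers more chances to match. Tell a model that something exists, and it may find values for it. Now consider your project.

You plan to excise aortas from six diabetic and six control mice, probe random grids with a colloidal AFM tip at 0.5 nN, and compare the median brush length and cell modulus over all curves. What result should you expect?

Your analysis also declares a component present without asking. Excised endothelium is a patchwork, and on each bare site the brush is your surplus contributor. These cells often stiffen under load, probably over nuclei, and the fit returns a short length with a high modulus. If diabetes enlarges the bare area, expect an apparently thinner coat on stiffer cells, even when neither property has changed.

Unlike a contributor count, the right description changes from spot to spot, so decide it curve by curve. Take hundreds of provisional fits and separate them with a two-component Gaussian mixture on log deep modulus and log length. Make sure the labels form patches on your maps. For each mouse, give the share of long, soft sites as coverage, and average only their lengths, logarithmically. You may find that coverage falls before length does.

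With best wishes,
Your mentor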